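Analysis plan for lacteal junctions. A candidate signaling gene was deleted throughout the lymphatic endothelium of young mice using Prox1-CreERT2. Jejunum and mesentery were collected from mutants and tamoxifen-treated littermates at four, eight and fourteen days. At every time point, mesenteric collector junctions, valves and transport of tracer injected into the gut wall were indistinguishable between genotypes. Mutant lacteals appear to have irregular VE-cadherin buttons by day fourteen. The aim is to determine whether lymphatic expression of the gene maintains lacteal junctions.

Compare mutant and littermate lacteals directly, and interpret any difference as a lacteal phenotype of lymphatic gene loss. An indirect explanation needs separate testing when deletion severely disrupts collectors, because the capillaries feeding them may then deteriorate whatever their own genotype. Here the collectors stayed structurally sound and transported tracer throughout, so no additional driver is planned.

We will confirm lacteal recombination with the reporter and select intact villi from the same jejunal level. An observer unaware of genotype will measure button length, spacing and orientation at matched distances from the lacteal tip. Controls of the same age will define the normal ranges, including the ordinary gaps between buttons.

The primary outcome will be the proportion of junctions outside those ranges in each mouse on day fourteen. We will estimate the genotype difference and its confidence interval, allowing for litter. Earlier harvests will describe onset.

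A clear increase will support the conclusion that lacteal junction maintenance requires the gene in lymphatic endothelium. Autonomy at the level of individual cells lies outside this aim.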